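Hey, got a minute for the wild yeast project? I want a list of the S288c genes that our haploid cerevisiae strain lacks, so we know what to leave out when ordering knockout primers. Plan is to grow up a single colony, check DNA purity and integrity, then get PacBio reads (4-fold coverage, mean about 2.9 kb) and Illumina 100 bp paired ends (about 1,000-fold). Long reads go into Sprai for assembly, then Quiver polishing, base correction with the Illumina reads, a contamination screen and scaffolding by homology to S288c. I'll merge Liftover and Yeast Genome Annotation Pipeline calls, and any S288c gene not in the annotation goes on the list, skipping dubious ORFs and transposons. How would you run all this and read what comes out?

If I imagine this list turning out wrong despite clean DNA, good polishing and no contamination, I end up at the step where unannotated becomes absent. None of those checks measures whether the assembly is complete.

At fourfold coverage, random sampling alone leaves roughly 2% of bases unread, already enough to affect a hundred or more genes. Sprai also needs overlapping reads to correct errors, and about a quarter of positions will have two reads or fewer. I'd expect a fragmented assembly missing hundreds to thousands of genes, against perhaps a few dozen real absences. Quiver and Illumina correction improve existing contigs, while scaffolding orders them across gaps. Neither restores the missing sequence, and both annotation methods inherit the same holes.

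As planned, then, most of the list would be genes your strain actually has, and you would skip primers you need. Essential genes appearing on it would be the giveaway.

I'd make the Illumina data the main evidence. I'd map the reads to S288c and call a gene absent only when nearly all its uniquely mappable sequence has essentially zero depth, ideally with reads spanning the deletion junction. I'd also assemble a roughly 100-fold subset with SPAdes and search it for each candidate, to rescue divergent alleles that map poorly. Subtelomeric families and close paralogues would stay marked as unresolved, and I'd confirm a few absences by PCR. Those contigs also supply your strain's own sequence for primer design. If you want a long-read assembly too, I'd get roughly 40- to 50-fold PacBio coverage first.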